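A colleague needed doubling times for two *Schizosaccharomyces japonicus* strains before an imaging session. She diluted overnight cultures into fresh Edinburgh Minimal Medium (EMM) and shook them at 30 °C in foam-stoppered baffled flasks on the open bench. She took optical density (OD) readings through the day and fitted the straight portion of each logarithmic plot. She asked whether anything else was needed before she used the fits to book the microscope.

Her approach is sound. EMM becomes uncertain for this species when oxygen is excluded. The yeast can grow anaerobically without added sterols, at close to aerobic rates in EMM at 37 °C, but laboratories have had mixed results with that medium and nobody has established why. Anyone doing such work should check EMM under their own conditions after an anaerobic preculture in it. Yeast extract with supplements and buffered, supplemented yeast nitrogen base are the tested fallbacks.

Her flasks, though, were shaken in room air under foam stoppers. The cells had oxygen for making sterols and unsaturated fatty acids, so she needs neither a different medium nor an extra passage.

She should take each slope μ of ln(OD) against time and report ln(2)/μ as the doubling time. Provided that her imaging density lies within exponential phase, the wait after inoculation will be lag + ln(target OD/starting OD)/μ. She can book the microscope on that basis.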